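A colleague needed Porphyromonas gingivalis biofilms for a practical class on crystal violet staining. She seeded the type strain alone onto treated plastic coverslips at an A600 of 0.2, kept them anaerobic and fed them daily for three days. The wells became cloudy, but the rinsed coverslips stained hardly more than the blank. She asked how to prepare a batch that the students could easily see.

Most people would add more bacteria, but she should first add fewer. Cloudy wells with bare coverslips point to poor attachment, and heavy seeding can reduce or prevent biofilm formation by this organism. She should restart at an A600 of 0.01, using a stock volume equal to 0.01 times the final volume divided by the stock A600. That density establishes well even with daily feeding. Because the trend is an unquantified observation from one laboratory, she should include some coverslips at 0.2 and compare blank-corrected staining after rinsing before preparing the class batch.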